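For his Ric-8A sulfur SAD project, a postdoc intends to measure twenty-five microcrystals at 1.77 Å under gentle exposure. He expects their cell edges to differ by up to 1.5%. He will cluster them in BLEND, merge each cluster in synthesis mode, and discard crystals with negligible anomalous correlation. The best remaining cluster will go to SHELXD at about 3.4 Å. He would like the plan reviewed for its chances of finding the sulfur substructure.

He should merge all twenty-five unmerged data sets with phenix.scale_and_merge and postpone any discarding. BLEND's synthesis mode runs AIMLESS, which at largely default settings reduces the anomalous correlation of weak Ric-8A data to about zero. SHELXD then locates scarcely any real sulfurs. From a Phenix merge of those very reflections, it locates close to 90%. His present workflow could lead him to blame crystals for a loss that occurs in processing.

The selection step is also unnecessary here. Ric-8A sets with no evident signal of their own still belong in the pool. At his expected spread of cell dimensions, using everything gives better anomalous statistics than the tightest cluster and finds as many sites. Only a clearly better subset would justify exclusions.

If some sweeps are much shorter than others, he should lower minimum_datafile_fraction to 0.05. He should then truncate at a d″/σ of about 1.3–1.4, run up to 10,000 SHELXD trials, and take the well-separated high scorers in CCall and CCweak forward to density modification for confirmation.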